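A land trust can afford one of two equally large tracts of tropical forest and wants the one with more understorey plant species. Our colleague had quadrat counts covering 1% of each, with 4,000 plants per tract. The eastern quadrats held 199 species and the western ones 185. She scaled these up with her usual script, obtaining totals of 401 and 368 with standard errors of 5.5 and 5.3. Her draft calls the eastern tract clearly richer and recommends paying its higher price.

The recommendation rests on standard errors that are about four times too small. The logseries α values are roughly 44 and 40, and both errors equal √(α ln 2). That points to Fisher's species-count variance, which is blind to the fraction surveyed when applied to a projected total.

She should inspect the script, verify each fit, and redo each tract from its observed species s, plants n, quadrat area a and full area A. After solving s = α ln(1 + n/α), she needs ω = aα/n, S = α ln(1 + A/ω), U = S − s, x = a/(a + ω) and X = A/(A + ω). Then Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Each standard error rises to about 21. Treating the estimates as independent and adding their variances, the difference is 33 species with a 95% margin near 58. Either tract could be richer, even before allowing for patchiness or failure of the logseries beyond the quadrats. These data do not justify the premium, and the draft should say so.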